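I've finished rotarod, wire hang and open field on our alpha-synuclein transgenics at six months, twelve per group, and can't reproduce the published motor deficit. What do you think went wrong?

My best bet is that your mice haven't reached the age at which these tests detect a deficit. Onset in synuclein lines shifts with background, sex and facility, and all three assays can miss early impairment. Check your line and zygosity against the paper first. Homozygous M83 mice, for example, usually become overtly impaired at 8 to 16 months, and hemizygotes much later. Some A53T lines are also hyperactive beforehand, which can obscure a deficit.

The next possibility is a difference in protocol, and your raw data are the quickest check. If many animals reach the cutoff, the task is too easy. Try rotarod at 4 to 40 rpm over five minutes, three trials daily for three days, and allow hangs of at least five minutes. If your wire hang used a grid or cage lid, impaired mice may match controls by keeping still, hooking their hind paws and wrapping their tails, so even closely matched times can't exclude weakness. Film how they hold on, and if the genotypes differ, hang them from a single 3 mm rod, where they must lift their hindquarters and travel.

If controls do worse than the published ones, look at body weight and substrain. Twelve per group also gives 80% power only for a difference of about 1.2 standard deviations, so see whether your confidence interval includes the published effect on the same apparatus. Plot the sexes separately, especially in Thy1 Line 61, where the transgene is X-linked and females are less affected.

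Third, expression may have fallen in your colony. Check copy number by qPCR, then human synuclein and phospho-S129 in brain and spinal cord from three or four spare transgenics. If copy number or expression is low, restart from repository stock.

If expression holds up, keep this cohort and retest blind at nine and twelve months. Add the pole test, a tapered or challenging beam and hindlimb clasping now, with two training days for pole and beam. Film the beam and count slips per step, since errors often rise before crossing slows.

Should that still show nothing, ask the original authors what onset they currently see, and plan any new cohort at around 25 per group, because published effects tend to be optimistic.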